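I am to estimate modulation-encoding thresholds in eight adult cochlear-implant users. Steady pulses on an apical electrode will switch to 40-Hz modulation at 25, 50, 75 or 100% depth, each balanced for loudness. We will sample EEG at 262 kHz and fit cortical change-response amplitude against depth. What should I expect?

A loudness jump would be the usual worry, but the balancing covers that. What bothers me is that encoding only counts if it provokes a further reaction, and such tests lose genuine cases. Solvent-stressed corals can eject their digestive filaments, nobody knows how, while passing a bleaching test.

The change response is my bleaching test. For unknown reasons, it usually drops out below full depth despite continued encoding. I expect many curves with one usable point, and inflated or indeterminate thresholds.

I'll test the 40-Hz steady-state response during the modulated part of those trials instead. Since artifact can mimic it, I'll use the opposite mastoid, interpolate across pulses, and measure each person's phase lag at 34, 37, 40 and 43 Hz. Only with a delay of 30–50 ms will I report the shallowest significant depth, as an upper bound.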